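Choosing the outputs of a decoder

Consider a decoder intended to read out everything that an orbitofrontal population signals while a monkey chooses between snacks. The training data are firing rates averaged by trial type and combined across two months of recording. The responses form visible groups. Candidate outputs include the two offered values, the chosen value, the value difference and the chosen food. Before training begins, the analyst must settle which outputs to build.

Decide the number of outputs first. Regress responses on the candidates, keeping additional variables while each explains at least another 5% of responses. Then, among subsets of that size, choose the one whose nearest-variable assignments best match spherical k-means clusters by adjusted mutual information (AMI).

Maximising AMI over all sizes risks omitting real outputs. Correlated values and daily preference changes probably merge clusters, and the chance correction penalises extra variables. Losing about half is plausible but poorly established, so simulate known variables with your correlations, noise and drift, and count those recovered.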